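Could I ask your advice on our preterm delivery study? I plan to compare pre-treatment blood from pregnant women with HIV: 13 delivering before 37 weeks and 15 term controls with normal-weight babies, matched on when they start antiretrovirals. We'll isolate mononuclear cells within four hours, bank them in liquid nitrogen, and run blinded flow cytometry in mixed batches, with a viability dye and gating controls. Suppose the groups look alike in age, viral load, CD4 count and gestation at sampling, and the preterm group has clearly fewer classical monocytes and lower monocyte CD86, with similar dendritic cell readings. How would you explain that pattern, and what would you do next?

My first reading would be that women who go on to deliver preterm already have an altered monocyte compartment before treatment. Fewer classical monocytes could reflect recruitment into tissues or a shift towards the intermediate and nonclassical subsets. Lower CD86 suggests reduced costimulatory capacity, as can follow sustained inflammatory stimulation. The similar dendritic cell readings point towards something selective for monocytes, although groups this small could hide a modest difference.

What could undo that? I'd think first about handling, since monocyte recovery and surface markers are sensitive to delays and freezing. But handling would have to be systematically worse for the preterm samples. You are processing everything within four hours, before anyone knows the outcome, and running blinded, mixed batches with dead cells excluded. Freezing should therefore affect both groups alike. Antiretrovirals cannot explain a difference in blood drawn before they were started, and age, gestation and HIV severity are comparable.

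Could the two findings be the same thing counted twice? Classical monocytes generally carry less CD86 than the other subsets, so losing them would tend to raise average monocyte CD86. Your result goes the other way, which favours a real reduction in expression.

Next I would quantify CD86 within each subset and stimulate banked cells with LPS, measuring TNF, IL-6 and IL-10 to see whether responsiveness is altered. If you have plasma, soluble CD14 and CD163 would help test the idea of chronic activation. I would also use the clinical records to look at coinfections and spontaneous versus medically indicated delivery, then test the two monocyte measures as prespecified endpoints in a larger cohort.

The first reading holds. You would have a credible association between pre-treatment monocyte changes and later preterm delivery, with the follow-up work needed to learn whether those cells contribute to it or mark an underlying process.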